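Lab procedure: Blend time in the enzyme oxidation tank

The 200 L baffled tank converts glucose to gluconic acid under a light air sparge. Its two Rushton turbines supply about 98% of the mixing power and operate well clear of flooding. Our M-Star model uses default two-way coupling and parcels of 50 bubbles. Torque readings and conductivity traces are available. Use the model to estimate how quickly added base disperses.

1. Keep the current bubble settings. Scaling a parcel's force by the square root of its bubble count can halve circulation when bubbles drive the flow, as in airlifts. Here the turbines drive it, so that default matters little.

2. Run until the mean flow settles, and compare torque with the readings, because impeller input governs blending.

3. Release a tracer at the base inlet and record when all probes stay within 5% of the final concentration. This gives the blend time, which the conductivity traces let you verify.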